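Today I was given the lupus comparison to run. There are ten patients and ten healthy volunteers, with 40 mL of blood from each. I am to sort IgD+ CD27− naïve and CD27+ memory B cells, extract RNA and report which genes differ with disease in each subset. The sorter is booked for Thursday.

I need receptor sequences from everyone's fractions, since uneven memory carryover could masquerade as lupus biology and rerunning my stain would miss it. Heavily mutated "naïve" sequences would worry me, but a mutation or two would not. If carryover differs between groups, I will test whether my hits survive adjustment.

The literature is split, with CITE-seq suggesting substantial carryover and actual sorts little, so I must look myself. CD20/CD21/CD24 gates can wait for evidence of contamination. They are computational proposals that lose cells without fixing the confounding.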